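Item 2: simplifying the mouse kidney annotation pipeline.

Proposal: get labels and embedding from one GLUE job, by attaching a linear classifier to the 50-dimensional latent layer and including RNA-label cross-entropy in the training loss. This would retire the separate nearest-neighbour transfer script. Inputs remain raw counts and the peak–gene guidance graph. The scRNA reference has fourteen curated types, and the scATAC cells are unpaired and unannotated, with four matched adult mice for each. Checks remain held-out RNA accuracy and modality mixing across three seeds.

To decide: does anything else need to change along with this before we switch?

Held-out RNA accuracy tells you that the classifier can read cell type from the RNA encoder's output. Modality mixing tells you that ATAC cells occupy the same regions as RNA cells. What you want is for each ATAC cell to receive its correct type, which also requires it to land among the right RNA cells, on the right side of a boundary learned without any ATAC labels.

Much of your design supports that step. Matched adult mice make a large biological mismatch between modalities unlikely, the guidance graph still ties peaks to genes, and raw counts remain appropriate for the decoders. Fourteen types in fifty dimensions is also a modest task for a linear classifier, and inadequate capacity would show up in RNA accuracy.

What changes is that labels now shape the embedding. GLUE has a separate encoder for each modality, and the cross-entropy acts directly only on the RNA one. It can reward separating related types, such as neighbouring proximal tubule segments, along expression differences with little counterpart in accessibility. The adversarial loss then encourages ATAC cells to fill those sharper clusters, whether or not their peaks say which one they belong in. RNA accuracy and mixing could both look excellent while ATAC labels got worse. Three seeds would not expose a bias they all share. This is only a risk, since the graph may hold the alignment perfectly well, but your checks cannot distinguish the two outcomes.

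Nor will further thought about the architecture choose between them. The guidance available is empirical: with GLUE, an added linear classifier can leave ATAC labels less accurate than unsupervised integration does, even when the reference contains the right types. The cause has not been demonstrated, and the evidence says little about carefully tuned loss weights, but you have no grounds to expect a gain.

The direct test would be to train with and without the cross-entropy on the same three seeds, then score balanced accuracy on independently labelled ATAC cells with the same readout. Supervision would have to win by more than the variation between runs. Your ATAC cells are unannotated, and obtaining such labels is a lot of work merely to retire a script.

Leave the classifier out of the training loss. Train GLUE as you do now, then have the same job fit the nearest-neighbour classifier on the finished RNA embedding and apply it to the ATAC cells. That delivers both outputs from one submission, and nothing else needs to change.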